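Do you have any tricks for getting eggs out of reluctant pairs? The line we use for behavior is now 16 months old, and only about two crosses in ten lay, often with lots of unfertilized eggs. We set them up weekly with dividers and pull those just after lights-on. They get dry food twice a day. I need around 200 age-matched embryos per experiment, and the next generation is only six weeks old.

Your best bet is to feed them up and use younger males. At 16 months fertility is often declining, and dry food alone doesn't help. Add live brine shrimp once or twice daily, and rest them for two weeks before crossing again at intervals of 10 to 14 days.

All those unfertilized eggs make the males worth testing. Cross some of your females to wild types aged 4 to 10 months, and do the reverse too, to see which sex is failing. If your experiment tolerates that outcross, it may be the whole solution.

Set up the evening before with two plump females per male, fresh water at 27 to 28 °C and a plastic plant. Tilt the insert to make a shallow beach when you pull the dividers. If nothing happens within an hour, change the water and swap males. Keep successful breeders separately, since they tend to lay again.

For 200 embryos, I'd start with 15 to 20 tanks, aiming for four or five clutches. Collect every 30 minutes, pool fertilized eggs from the same hour or two, and match stages that afternoon. If that fails, ask your facility about in vitro fertilization.

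Meanwhile, keep the juveniles at about five per liter or fewer and feed them three times daily. They could be laying in another six weeks or so.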